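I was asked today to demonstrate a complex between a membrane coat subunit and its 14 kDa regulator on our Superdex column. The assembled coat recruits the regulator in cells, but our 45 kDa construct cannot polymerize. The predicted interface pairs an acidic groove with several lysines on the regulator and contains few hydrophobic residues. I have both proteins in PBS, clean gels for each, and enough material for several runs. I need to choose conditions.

I will start in 20 mM HEPES, 5 mM NaCl, pH 7.2, for both mixing and running. My habitual 50 mM could screen this lone contact enough for the column to separate the pair, and even 10 mM might do so.

Both stocks need dialysis, since just 3% PBS would roughly double the NaCl. Phosphate must go too. From I = ½Σcz², with c the concentration and z the charge of each ion, 20 mM phosphate contributes over 40 mM, against about 7 for HEPES.

I'll mix two regulators per subunit, allow five minutes on ice, and stop if they aggregate. My evidence will be co-elution on gels relative to individual runs. Unbound regulator may adsorb, which I can tolerate but cannot count as binding. I'll recover it with high salt and re-equilibrate fully.

Since the threshold is borrowed from one other complex, I'll then step through 10, 20, 50 and 150 mM. Thermophoresis in the starting buffer with 0.05% Tween 20, including a charge-neutralized mutant, will check for artifacts, though it won't establish cellular relevance.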